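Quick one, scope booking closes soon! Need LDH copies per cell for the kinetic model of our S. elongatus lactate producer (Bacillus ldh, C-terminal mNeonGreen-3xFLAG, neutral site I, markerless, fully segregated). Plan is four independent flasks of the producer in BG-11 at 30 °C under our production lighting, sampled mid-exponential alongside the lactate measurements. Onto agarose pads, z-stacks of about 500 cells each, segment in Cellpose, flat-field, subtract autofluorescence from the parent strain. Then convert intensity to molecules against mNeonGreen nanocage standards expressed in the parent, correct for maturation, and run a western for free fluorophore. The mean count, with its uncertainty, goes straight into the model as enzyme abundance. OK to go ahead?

The main question is whether a tagged LDH molecule gives the same signal as one mNeonGreen in your standard. Photosynthetic pigments absorb some excitation and emission light, and cytoplasmic pH shifts with illumination, either of which could undermine a purified standard. Your nanocages sit in the same host, however, so these effects should largely cancel at matched imaging settings. The z-stacks capture signal through the cell's depth.

Thylakoid autofluorescence is the next candidate. Lactate production could alter pigmentation and make the parent an imperfect blank, but most pigment emission lies well to the red of mNeonGreen. The remaining mismatch should matter only if LDH is barely above background, which your images will show.

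Protein could also be miscounted if the tag is still dark or has been cleaved off. Your maturation correction addresses the first, and slow cyanobacterial growth should keep that correction small. The western addresses the second, since released mNeonGreen would run well below the fusion. Imaging intact cells avoids extraction losses, and full segregation means every chromosome copy carries the construct. Variation in chromosome number is part of the population mean you want.

Finally, the tag could affect LDH activity, but the tagged strain is itself the producer, sampled alongside the lactate measurements, so abundance and flux describe the same enzyme under the same conditions. Bacillus LDH is typically tetrameric, but each subunit carries one tag and one active site, so your count already matches a turnover number expressed per site.

I am fairly confident that the remaining risks are small for an abundance estimate. Book the scope and go ahead as planned.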